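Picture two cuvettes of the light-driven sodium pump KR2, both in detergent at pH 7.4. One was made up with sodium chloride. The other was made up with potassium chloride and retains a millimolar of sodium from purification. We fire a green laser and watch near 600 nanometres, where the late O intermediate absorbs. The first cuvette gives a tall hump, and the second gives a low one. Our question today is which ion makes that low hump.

Most of you will vote for the leftover sodium. But we also put in a great deal of potassium, and KR2 pumps it weakly. A poor substrate can matter when it is a hundred times more plentiful.

So fill a third cuvette, and remember this step above all the others. Give it the same 1 mM sodium, with 109 mM N-methyl-D-glucamine, or NMG, a cation too large to be pumped. Set it beside 110 mM sodium and beside 1 mM sodium with 109 mM potassium. Match the pH and ionic strength, or a general salt effect could fool you. Near neutral pH, the NMG trace should be almost flat. Subtract it from the potassium trace, and the remainder is potassium's contribution.

Does that flat trace mean the pump has switched to protons? It does not show that. Go to pH 9, where residual sodium may matter more, and O can reappear while the current kinetics hardly move. Hump height and transport can part company.

To see transport, we voltage-clamp whole cells. The pump pushes outward, so our test ions go in the pipette. If too little protein reaches the surface, we attach trafficking signals at each terminus. Switch off the light, fit two exponentials, and average their time constants by amplitude: τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Short of saturation, more substrate lifts the steady current and shortens τ.

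For protons, keep sodium low and take the internal pH from 6 to 9. A known proton pump should respond, while KR2's steady current should stay put, which still leaves room for very high affinity proton transport. If external acid cuts the current without slowing it, consider inactivation.

Last, line up spectra with flash-induced currents at the same sodium and pH. Weight each component by Aτ, its charge, because a low, long tail moves many ions.

Not every laboratory sees the same picture. Test it yourselves by stepping potassium upward at fixed sodium, especially with a mutant or homologue.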